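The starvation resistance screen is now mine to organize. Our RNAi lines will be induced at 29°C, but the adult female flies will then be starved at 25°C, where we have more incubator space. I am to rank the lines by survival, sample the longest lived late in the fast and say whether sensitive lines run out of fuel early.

Before pouring hundreds of phosphate-buffered saline (PBS) vials, I should test the medium. There is a genotype whose females, starved at 29°C, live longer on 2% agar with just the holidic diet's ions, trace metals and acetic acid buffer, reaching about ten days at most. That need not hold for my lines at 25°C. Either way, claims about fuel will need triglyceride and glycogen assays near death. I will give sibling controls a few vials of each medium, matching agar concentration, and screen on the mineral version if it outperforms PBS.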